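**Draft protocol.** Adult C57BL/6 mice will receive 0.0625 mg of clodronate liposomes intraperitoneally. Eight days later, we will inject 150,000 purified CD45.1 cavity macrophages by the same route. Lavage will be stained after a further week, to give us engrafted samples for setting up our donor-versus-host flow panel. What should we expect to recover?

**Comments.** One agent is being used to remove one population, although it can reach others. That misleads when several affected populations feed an outcome and only one is credited. These liposomes do travel: even this dose removes most Kupffer cells and appears to thin omental macrophages, with TIM4-negative recruits later concealing the liver's loss.

Here, however, no outcome is being attributed to the missing cells. Depletion only has to make room, and your dose, interval and cell number suit engraftment. Expect an identifiable donor population alongside host cells, and proceed as drafted.

1. Make 12.5 µl of 5 mg/ml stock up to 250 µl with PBS, and inject.
2. Transfer the 150,000 cells on day eight.
3. Collect lavage a week later, and separate donor from host with CD45.1 and CD45.2.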